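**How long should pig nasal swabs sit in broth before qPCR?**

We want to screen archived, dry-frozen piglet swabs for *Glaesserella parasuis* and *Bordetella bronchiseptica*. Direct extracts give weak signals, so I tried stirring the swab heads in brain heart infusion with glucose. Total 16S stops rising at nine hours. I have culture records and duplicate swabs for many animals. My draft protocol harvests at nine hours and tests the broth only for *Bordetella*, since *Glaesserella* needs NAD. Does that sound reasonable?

**Best answer**

Measure both targets over time before making either decision. Total 16S follows the dominant bacteria and can flatten while a minority is still multiplying. Pure-culture requirements can mislead too. In cattle swabs, *Histophilus somni* can increase in aerated glucose broth despite its reputed need for CO₂ and supplements, peaking roughly four hours after total growth levels off. The evidence for that is limited, and it may not carry over to your organisms.

Incubate known-positive and known-negative duplicates individually. Pellet 1 mL at zero, then every two hours from 8 to at least 16, continuing if either target is rising. Run both species assays and 16S on equal amounts of DNA.

Plot each species with its culture positives and negatives apart, because pooling can conceal an uncommon target's rise. Choose the hour when both targets are jointly highest and positives stand clear of negatives. Validate your cutoffs on different swabs.

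If *Glaesserella* never rises in the positives, you then have grounds to change the medium. Either way, report detection only, since incubation distorts the starting abundances.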